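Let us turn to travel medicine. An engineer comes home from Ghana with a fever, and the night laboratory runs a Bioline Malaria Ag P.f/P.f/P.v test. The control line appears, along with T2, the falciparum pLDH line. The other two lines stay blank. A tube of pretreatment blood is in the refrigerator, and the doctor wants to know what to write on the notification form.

Writing "falciparum" could misname the parasite and cost this patient relapse prevention. On this kit, most ovale and malariae infections seem to produce exactly this pattern, probably because the species share pLDH epitopes. So write "malaria positive, species unresolved", and resist even "presumed falciparum". Start treatment that covers falciparum, following national guidelines, and send that tube for four-species PCR. If it shows ovale, recall the engineer to assess relapse prevention. The evidence is sparse and varies between laboratories, so wherever you work, audit the kit's patterns against PCR.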